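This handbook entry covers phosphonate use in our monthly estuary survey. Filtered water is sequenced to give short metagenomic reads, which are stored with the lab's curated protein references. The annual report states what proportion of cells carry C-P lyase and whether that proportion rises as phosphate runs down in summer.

1. Select phnI, phnJ and phnM, and verify their co-occurrence and copy numbers in reference genomes. A lone marker can be an order of magnitude too high, even with tuned thresholds.

2. Search each separately and compute (hits ÷ length ÷ mean copies per carrier) ÷ (mean hits per length of several universal single-copy genes). This puts them on one per-cell scale.

3. Compare them within each month, because required partners should be equally common. Counting error and single-copy scatter set the tolerance.

4. List best-hit lineages by gene, then recalculate from those present for every subunit. Unshared lineages suggest false matches, although this needs checking against a general protein database.

5. Accept a summer rise only if all three show it. Background weighs most when carriers are scarce, and it can flatten or invert a seasonal pattern in two genes at once.

6. Record every estimate if differences remain, giving provisional preference to lower ones with credible taxonomy. The preference is provisional because sparse references can undercount a gene.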